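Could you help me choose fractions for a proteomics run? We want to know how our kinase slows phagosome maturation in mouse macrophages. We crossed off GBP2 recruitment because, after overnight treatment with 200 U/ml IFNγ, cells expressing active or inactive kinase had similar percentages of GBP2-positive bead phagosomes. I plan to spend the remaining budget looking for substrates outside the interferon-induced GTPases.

Put GBP2 back on the list before choosing fractions. Strong induction may supply more of it than the kinase can handle, and a phagosome stripped of half its coat still counts as positive. Your search could exclude the answer.

First treat control macrophages for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, measuring GBP2 abundance and loading. Take the lowest dose giving reliable signal, another on the rising slope, and 200. At each, compare active kinase, inactive kinase and empty vector, confirming similar GBP2 expression.

Pick 20–40 phagosomes per condition by phase contrast and measure background-subtracted intensity at one unsaturated exposure. Calculate 1 − (active mean / control mean) for each dose and experiment, with confidence intervals across experiments.

If an activity-dependent reduction emerges as IFNγ falls, collect phagosomes at that lower dose and examine GBP2 phosphorylation. Such an effect probably would not alone explain a maturation delay at 200 U/ml, so keep other candidates too. If intensity is unchanged throughout the responsive range, you can reasonably set recruitment aside.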